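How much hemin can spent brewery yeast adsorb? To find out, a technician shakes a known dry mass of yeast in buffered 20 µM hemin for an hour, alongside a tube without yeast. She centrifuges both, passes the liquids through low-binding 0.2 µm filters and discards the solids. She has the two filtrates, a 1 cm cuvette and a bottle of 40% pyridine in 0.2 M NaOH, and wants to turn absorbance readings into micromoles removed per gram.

The ordinary total-heme assay applies. Concentrated pyridine misleads when it contacts intact yeast in a measurement of heme reduction, because extra ferrous heme appears, probably through cell lysis. In that setting, one washes the cells briefly with 10% pyridine and goes to 20% after removing them. Here the yeast was filtered out before any reagent was added, and the original oxidation state plays no part in the answer.

The calculation follows from conservation of heme.

1. Begin with the balance. Hemin supplied either remains dissolved, leaves with the yeast or is lost to the tube and filter. The yeast-free control estimates that last loss, so the difference between filtrates represents removal by yeast.

2. Put the dissolved heme into one chemical form. Mix 500 µL of each filtrate with 500 µL of the 40% reagent. To 900 µL of this mixture, add 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH. All the heme becomes the ferrous pyridine complex, whatever its earlier state.

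3. Scan between 500 and 600 nm until the peak stops growing. Take its height at 557 nm, A, after blank and baseline subtraction.

4. Apply Beer's law. With an absorption coefficient of 34.7 per mM per cm, the cuvette concentration in µM is 1000 × A / 34.7.

5. Undo the dilutions. The reagent halved the concentration, and dithionite diluted it slightly further, so the filtrate contained C = 2 × (910/900) × 1000 × A / 34.7.

6. Convert the difference to an amount. For an incubation volume V in liters and dry mass m in grams, removal in µmol per gram is (C of control − C of sample) × V / m.

This is the quantity the technician should report, and she can obtain it with the reagent already on her bench.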